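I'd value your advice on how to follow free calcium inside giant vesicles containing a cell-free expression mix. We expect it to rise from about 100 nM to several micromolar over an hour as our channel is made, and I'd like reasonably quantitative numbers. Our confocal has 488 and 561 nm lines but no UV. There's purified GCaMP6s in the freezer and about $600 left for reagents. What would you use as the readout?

I'd use a dextran-conjugated green calcium dye with a red reference dextran. GCaMP6s has a Kd near 150 nM and a steep response, so it would saturate below 1 µM and miss most of your rise.

Try about 10 µM Cal-520 dextran with 1 to 2 µM Texas Red dextran, imaged sequentially at 488 and 561 nm every minute. The ratio corrects for differences in encapsulation, and dextrans resist leakage. Check the conjugate's Kd and get quotes first, since the pair could use most of your budget.

Cal-520 itself has a Kd near 320 nM, so precision fades above roughly 2 to 3 µM. If the plateau matters more than the onset, choose Fluo-5F salt instead (Kd about 2.3 µM). Avoid AM esters, which need esterases. Your GCaMP6s is fine for a free pilot showing that calcium enters.

Calibrate in your expression mix at working temperature and pH, because magnesium and protein alter the response. Set free calcium with EGTA up to about 1 µM and HEDTA above that, accounting for magnesium and nucleotides with MaxChelator. Finish each run with ionomycin and excess calcium to get each vesicle's maximum, and include vesicles without channel DNA to measure leak.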